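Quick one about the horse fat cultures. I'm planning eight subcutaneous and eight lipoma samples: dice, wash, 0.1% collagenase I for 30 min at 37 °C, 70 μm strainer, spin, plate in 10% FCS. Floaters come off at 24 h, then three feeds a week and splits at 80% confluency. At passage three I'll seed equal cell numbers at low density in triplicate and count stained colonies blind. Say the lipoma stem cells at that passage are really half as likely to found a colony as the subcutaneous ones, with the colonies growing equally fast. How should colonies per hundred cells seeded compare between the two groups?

Let's start with what we're counting. Colonies per hundred cells is the fraction of seeded cells that attach and divide enough to be seen. Since both groups' colonies grow equally fast, neither gains an advantage in reaching scoring size.

Could blood-forming precursors from the digest distort that fraction? They would have to make up a sizeable share of the cells at passage three, and a different share in each group. But they adhere poorly, so we lose most at 24 hours and more with every feed. Plain 10% FCS also lacks the cytokine support they need to expand. A few macrophages may linger, but three passages of stromal growth should dilute them far below anything that could create or erase a twofold gap.

We might also lose counts through colonies merging, which would affect the subcutaneous plates more and narrow the difference. At low density, with colonies stained while still separate, that should be minor.

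So we expect the lipoma cultures to give about half as many colonies per hundred cells seeded. If subcutaneous cells gave ten, for example, lipoma cells should give about five, with colonies of similar size.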